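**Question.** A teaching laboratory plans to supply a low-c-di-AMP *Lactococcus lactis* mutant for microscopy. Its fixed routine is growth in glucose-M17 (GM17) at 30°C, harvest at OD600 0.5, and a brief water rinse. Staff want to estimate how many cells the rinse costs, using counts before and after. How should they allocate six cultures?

**Model answer.** Cells are being challenged after growth in comfortable conditions, and tolerance acquired during growth can persist into a test. Indeed, GM17 can leave such a mutant fairly stable in water, whereas unsalted glucose-yeast extract broth exposes its fragility. Anyone asking whether the mutation promotes lysis should use the latter for the final culture.

These staff, however, need the loss under their own routine, which always uses GM17. Any protection from that broth belongs in the estimate, and cultures raised in another would describe cells they never supply.

All six cultures should therefore be grown in GM17, from separate colonies, for example two on each of three days. Rinse as usual, calculate the fraction lost from each, and report the mean and spread, with the culture as the replicate.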